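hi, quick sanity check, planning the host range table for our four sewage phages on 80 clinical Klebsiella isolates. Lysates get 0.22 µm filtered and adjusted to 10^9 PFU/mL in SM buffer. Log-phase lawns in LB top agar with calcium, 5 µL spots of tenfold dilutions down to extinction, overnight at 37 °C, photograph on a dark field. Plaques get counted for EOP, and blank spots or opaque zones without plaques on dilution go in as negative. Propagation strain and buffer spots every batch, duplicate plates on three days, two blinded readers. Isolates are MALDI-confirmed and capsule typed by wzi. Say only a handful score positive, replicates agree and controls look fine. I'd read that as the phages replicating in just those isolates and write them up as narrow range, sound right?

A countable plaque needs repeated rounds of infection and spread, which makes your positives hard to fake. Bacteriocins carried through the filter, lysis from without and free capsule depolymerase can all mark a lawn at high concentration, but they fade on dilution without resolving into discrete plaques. But could real infection look the same? A phage that makes progeny too slowly to outrun the lawn could also leave an opaque zone and no plaques, on every replicate, while plaquing normally on its propagation strain. Scoring those pairs as negative risks understating the range.

I would enter them as undetermined and test each for progeny. Infect an exponential-phase broth culture at about 0.1 phage per cell, take a starting titre and shake for 24 hours at 37 °C. Alongside, run phage in cell-free medium, phage with its propagation strain, and the isolate alone to reveal resident phages. Remove the cells and titrate on the propagation strain, in duplicate in two independent experiments. Count a reproducible rise beyond titration error and the cell-free control as a host that amplifies without plaquing. Report the rest as showing no detectable amplification, and only then judge how narrow the range is.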